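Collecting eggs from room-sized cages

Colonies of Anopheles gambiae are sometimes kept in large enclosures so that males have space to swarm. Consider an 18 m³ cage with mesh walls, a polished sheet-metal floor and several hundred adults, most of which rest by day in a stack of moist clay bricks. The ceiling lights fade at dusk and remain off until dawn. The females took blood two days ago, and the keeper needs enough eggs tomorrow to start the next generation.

Before dusk, set the wet egg dish next to the resting stack and train a faint lamp on it until morning. Although females lay at night, total darkness is a poor default in such an enclosure, because many eggs can end up on the metal. The likely, though untested, explanation is that the floor looks like water while the unlit dish goes unnoticed. General twilight does not help single out the dish, so confine the beam to it. No standard brightness exists. Use just enough to make the dish visible, and look for stray eggs after each collection.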